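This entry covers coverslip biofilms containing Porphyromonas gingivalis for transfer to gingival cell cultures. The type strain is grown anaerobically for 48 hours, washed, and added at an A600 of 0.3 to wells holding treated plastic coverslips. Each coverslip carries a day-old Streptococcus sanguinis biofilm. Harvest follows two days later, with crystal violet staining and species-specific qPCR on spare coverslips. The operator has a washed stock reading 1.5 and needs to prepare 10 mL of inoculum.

Dense seeding can impair biofilm formation when P. gingivalis must colonize bare plastic alone, and such cultures are started at 0.01. Here it joins an established streptococcal biofilm, so proceed at the usual 0.3.

1. Use medium pre-reduced for at least 48 hours, because oxygen hinders this organism's growth.
2. Mix 2 mL of stock with 8 mL of medium. This follows from 0.3 × 10 mL ÷ 1.5.
3. Remove the spent medium and add the suspension slowly down the well wall, so that the existing film stays intact.
4. Incubate anaerobically for two days to let the added cells join the community.
5. Rinse once, gently, in PBS to remove loose cells before transfer.
6. Confirm incorporation by species-specific qPCR, because crystal violet cannot distinguish the partners. Expect P. gingivalis to be a small minority, on the order of a couple of percent, and do not change the inoculum on that account. Report the value as a DNA-based estimate, since it includes dead cells and extracellular DNA.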